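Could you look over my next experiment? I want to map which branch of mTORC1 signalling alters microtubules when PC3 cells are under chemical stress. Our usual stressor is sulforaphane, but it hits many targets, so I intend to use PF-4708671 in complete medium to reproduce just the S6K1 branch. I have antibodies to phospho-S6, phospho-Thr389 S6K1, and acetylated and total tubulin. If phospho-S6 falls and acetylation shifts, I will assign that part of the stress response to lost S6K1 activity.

A map drawn from that blot could give the stress arrow the wrong sign. Expect PF-4708671 to lower acetylated tubulin and raise phospho-Thr389 in unstressed PC3 cells. In mouse embryonic fibroblasts, sulforaphane raises acetylation and lowers phospho-Thr389, although phospho-S6 falls with either treatment. Your label of "lost activity" would also be premature. The drug changes S6K1's activity and phosphorylation together, so you cannot assume that it leaves non-catalytic functions intact.

I would proceed as follows.

1. Try sulforaphane itself first, to learn which way your PC3 cells respond.
2. Run it beside the inhibitor, giving each a matched vehicle control. Begin with 10 µM inhibitor for 3 hours and adjust from there.
3. Judge inhibition by phospho-S6. A stronger Thr389 band does not mean the drug failed.
4. Compare acetylated tubulin, relative to total tubulin, with each control.

If both suppress phospho-S6 but acetylation diverges, the drug does not mimic that stress. Draw the stress arrow from the sulforaphane lanes, and give the inhibitor an arrow of its own.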